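A high dose of sodium chloride can save most cultured cells from attack by amoebae, possibly by osmotic or ion channel effects. That is awkward when sodium is the control for protection by potassium, because a selective effect then resembles a general one.

Plain buffer, meanwhile, can rupture washed red blood cells. Wells containing a test protein may suffer less of this damage, probably because protein coats surfaces, so subtracting the buffer value conceals rupture caused by the protein itself.

Both controls imitate the treatment and narrow the measured gap.

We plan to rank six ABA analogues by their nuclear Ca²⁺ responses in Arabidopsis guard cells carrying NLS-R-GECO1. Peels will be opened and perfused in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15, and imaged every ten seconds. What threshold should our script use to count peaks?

A threshold presumes that the reference contains only noise. If it contains real responses, no cutoff cleanly separates it from treatment.

| Part | Amoebae | Red cells | Guard cells |
|---|---|---|---|
| Reference | Sodium salt | Plain buffer | Opening buffer |
| Its own effect | Protection | Rupture | Nuclear fluctuations |
| What is hidden | Selectivity | Weak activity | Differences between analogues |

A low cutoff would credit inactive analogues with peaks, while a high one would discard weak responses.

The fix belongs at the bench, and rests on a fact about these cells: 20 µM CaCl₂ triggers nuclear fluctuations even at 50 mM KCl. Use full buffer for opening, then omit CaCl₂ from both the five-minute baseline and the analogue solutions. Take F₀ as the mean of the 30 baseline frames, and count rises and falls of at least 0.5 in (F − F₀)/F₀. Check that cutoff against noise in vehicle traces, also recorded without added calcium.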